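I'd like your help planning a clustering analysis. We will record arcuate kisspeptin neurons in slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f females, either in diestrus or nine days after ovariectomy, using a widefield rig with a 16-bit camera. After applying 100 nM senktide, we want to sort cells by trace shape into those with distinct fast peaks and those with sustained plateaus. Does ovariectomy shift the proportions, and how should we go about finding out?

Each trace begins as camera counts, which rise with both the cell's fluorescence and the excitation light until the pixel reaches its limit. Beyond that limit, a run of sharp peaks is recorded as a flat top, which your algorithm could call a plateau.

That risk is uneven between your groups. In this preparation, ovariectomy makes resting fluorescence severalfold higher despite the constitutive promoter, and senktide evokes more frequent fast events with a greater rise in amplitude. Light chosen for diestrous slices may therefore create false plateaus in the ovariectomized group. Clustering cannot recover lost peaks, so begin at the microscope.

1. Run a pilot with two or three mice from each group, using identical illumination, exposure and gain with no saturation at rest. Compare event-free fluorescence after background subtraction.
2. Add senktide, or anything stronger you intend to use, and search the raw frames for clipped pixels. Cell averages can conceal them.
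3. Retain a common setting only if ovariectomized responses remain in range and diestrous signals are comfortably above noise.
4. Failing that, leave exposure and gain alone and tune the light for each slice until the baseline histograms agree, with the 90th percentile under 20,000 of 65,535. Expect ovariectomized slices to need roughly a third of the diestrous setting, and sometimes far less.
5. Write down delivered power and compare bleaching between groups, because unequal fading can also change trace shape. If you want to report resting brightness, take an additional image of every slice at one shared, nonsaturating setting.
6. Convert traces to ΔF/F0 = (F − F0)/F0, where F0 is the resting level. Any group difference in resting calcium would carry into this ratio, so avoid defining classes by amplitude alone.

Then cluster the unclipped traces from both groups together, calculate the share of each class per mouse, and compare those shares.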